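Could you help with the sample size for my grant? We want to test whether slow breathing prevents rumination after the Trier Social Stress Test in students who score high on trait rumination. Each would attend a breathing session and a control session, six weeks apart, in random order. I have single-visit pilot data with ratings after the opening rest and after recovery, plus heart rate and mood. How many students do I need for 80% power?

Most people would shrink the pilot response a little for visit two and simulate from there. That could leave you badly underpowered. Reliable increases over the opening rest can drop from around 40% to a few percent, even though heart rate, stress and negative affect still climb.

1. Simulate second visits with zero and negative mean changes too.
2. Prefer parallel groups with one exposure, and budget for that design. Random order cannot restore a missing response.
3. Keep your resting ratings and add one immediately before the stressor. About a third of your students could end a second visit reliably below their opening score, but scores can fall before stress begins and conceal a later rise.
4. If you still want a crossover, pilot both visits. Against each baseline, calculate (post − pre) / (SD × √(2 × (1 − r))), using one baseline SD and scale reliability r across visits. Count values above 1.96, below −1.96 and between separately.

Conclude that the repeat induction failed only if both comparisons show increases near chance, 2.5%, and no mean rise. These expectations come from one laboratory, so treat them as approximate.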